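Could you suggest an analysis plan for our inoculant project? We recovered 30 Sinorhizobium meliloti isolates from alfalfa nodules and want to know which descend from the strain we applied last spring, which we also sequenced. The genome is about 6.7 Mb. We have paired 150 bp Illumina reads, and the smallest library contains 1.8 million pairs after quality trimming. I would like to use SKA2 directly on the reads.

Most people would start with the default read filters, and that is right for your samples. Those filters cause trouble below roughly 30×, where the minimum k-mer count of 5 removes real variants along with errors and makes isolates seem too close. Such data need a threshold chosen with `ska cov`.

Your smallest library supplies up to 1.8 million × 300 bases over 6.7 Mb, or about 80×. At k=31, that allows k-mer coverage of up to 64, leaving ample room above five. I would proceed as follows.

1. List each sample and its two read files, including the applied strain.
2. Run `ska build` at k=31, leaving the minimum count alone.
3. Look over the `ska nk` totals for samples far from the expected genome size.
4. Run `ska distance`, and examine each isolate's SNPs and missing sites relative to the inoculant.

Isolates with very few SNPs and nearly all sites shared are plausible descendants. Record the depths and settings, and remember that repeats and tightly spaced variants remain blind spots at any depth.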